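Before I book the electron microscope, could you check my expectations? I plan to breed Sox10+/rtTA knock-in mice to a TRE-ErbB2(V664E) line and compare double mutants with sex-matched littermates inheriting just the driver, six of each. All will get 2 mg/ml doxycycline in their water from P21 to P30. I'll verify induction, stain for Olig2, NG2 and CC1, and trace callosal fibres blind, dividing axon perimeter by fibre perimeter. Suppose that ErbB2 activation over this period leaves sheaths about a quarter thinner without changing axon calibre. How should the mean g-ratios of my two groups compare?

Your measurement relies on a sheath forming a reasonably regular, compact ring around its axon, so that the perimeter ratio matches the diameter ratio. That works best in large peripheral fibres. Callosal fibres are small and thinly myelinated, and at P30 the inner tongue can occupy appreciable space, which your method counts as sheath. This could dilute the difference, but hiding it would require the tongue to expand by about as much as the compact myelin shrinks. Nothing in your scenario implies that, and you would see such swelling or splitting in well-fixed cross-sections.

I also considered whether losing one Sox10 copy to the knock-in could itself alter myelination. It might shift the baseline relative to wild type, but both your groups carry that allele and both receive doxycycline. It therefore cannot create the difference between them, although your effect size will apply to that background.

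For the arithmetic, the g-ratio is r/(r + t), where r is axon radius and t is sheath thickness. Taking a rough control value of 0.80, the sheath is 0.25 times the axon radius. Thinning it by a quarter makes that about 0.19, giving a g-ratio of 0.84. A control value of 0.75 would become 0.80.

You should expect a higher mean g-ratio in the double mutants, by roughly 0.04 to 0.05, for example 0.84 against 0.80 in driver-only littermates. That is only a 5 to 7% rise despite the 25% thinning, because the axon makes up most of the fibre's width. Plotted against axon diameter, the mutant values should sit above the controls over the same range of calibres. The design suits the question, so go ahead and book the microscope.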